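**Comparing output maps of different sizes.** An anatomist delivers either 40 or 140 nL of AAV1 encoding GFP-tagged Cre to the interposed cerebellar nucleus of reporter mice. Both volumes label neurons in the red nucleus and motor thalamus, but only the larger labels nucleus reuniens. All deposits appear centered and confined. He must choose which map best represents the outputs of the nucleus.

The natural choice is the fuller map. However, extra volume appears to favor flow along the superior cerebellar peduncle into the parabrachial nucleus, which itself innervates reuniens. A confined deposit does not exclude this. He should examine that whole nucleus on the injected side, keeping microscope settings fixed. Nuclear GFP as strong as at the deposit suggests direct infection, whereas weak signal like that in motor thalamus suggests transsynaptic spread. Substantially infected animals are excluded. Because this distinction is approximate, reuniens joins the map only after retrograde confirmation.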